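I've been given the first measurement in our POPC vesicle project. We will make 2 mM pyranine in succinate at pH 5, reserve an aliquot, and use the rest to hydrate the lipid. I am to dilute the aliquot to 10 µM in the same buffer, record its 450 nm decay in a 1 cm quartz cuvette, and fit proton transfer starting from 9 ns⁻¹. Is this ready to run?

A free-solution rate is being used in a project about tiny compartments, so I should ask what the solute touches. Plentiful surface can collect molecules through many slight attractions, as antibody-coated beads collect RNA intended for the vesicles they carry.

Pyranine enclosed in 130 nm POPC vesicles slows to about 5 ns⁻¹, probably for a related reason. But that takes a membrane, and my aliquot is drawn before the solution meets any lipid. It is simply dye in buffer, in a wide cuvette, which is what the bulk rate describes.

The plan can run as written. I'll excite near 400 nm, start at 9 ns⁻¹, and take the rate from the initial decay, accounting for the instrument response as always.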